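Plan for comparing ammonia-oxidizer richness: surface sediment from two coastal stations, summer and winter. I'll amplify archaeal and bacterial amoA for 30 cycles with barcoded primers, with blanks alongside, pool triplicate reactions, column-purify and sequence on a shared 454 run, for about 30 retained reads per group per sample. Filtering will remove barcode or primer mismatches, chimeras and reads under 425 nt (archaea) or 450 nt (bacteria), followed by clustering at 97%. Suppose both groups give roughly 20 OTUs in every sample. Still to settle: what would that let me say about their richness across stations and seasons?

The obvious reading is that archaea and bacteria are about equally rich, with no change between stations or seasons. That requires the sequencing to have found most of the OTUs present, however, and 30 reads can never reveal more than 30.

With 20 OTUs among 30 reads, at least ten must be singletons, so Good's coverage is at best about 67%, and the rarefaction curves will still be climbing. An even community of roughly 35 OTUs could give this result, as could an uneven one containing hundreds. Residual 454 errors may add singletons too. Equal depth makes the counts comparable but leaves them insensitive to rare types, and Chao1 would be too unstable to recover the difference.

So the reading of equal richness does not hold. I could say only that each sample contains at least roughly 20 OTUs per group, with no difference detectable at this depth. To compare richness, I need replicate cores and probably thousands of reads per group per sample, compared at matched coverage.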